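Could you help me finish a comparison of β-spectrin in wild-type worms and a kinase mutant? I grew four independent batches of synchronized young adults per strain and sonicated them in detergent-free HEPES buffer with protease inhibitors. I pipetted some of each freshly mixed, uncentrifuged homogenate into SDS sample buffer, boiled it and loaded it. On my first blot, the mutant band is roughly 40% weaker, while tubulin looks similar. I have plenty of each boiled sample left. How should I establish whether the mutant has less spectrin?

You can use ordinary quantitative western blotting on the samples you have.

With a cytoskeletal protein in detergent-free buffer, I first check whether anything was discarded. A clearing spin can remove a large share of such a protein, and if that share differs between strains, the supernatants suggest an abundance change that never happened. You put the mixed, uncentrifuged homogenate into SDS, so your lanes contain both soluble and particle-bound spectrin. They already measure the total, and fractionation is unnecessary for your question.

Here is how I would proceed.

1. Run a twofold dilution series of a wild-type sample. Choose a load at which spectrin and tubulin both respond linearly, with room to measure a weaker band.
2. Warm and mix the boiled samples, then load comparable amounts from all four batches. Keep each mutant beside its matched control on the same gel.
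3. Use a low-percentage or gradient gel and transfer conditions suited to large proteins. Stain the membrane for total protein to check that the transfer was even and that tubulin tracks the load.
4. Probe for spectrin and tubulin, and capture images without saturated pixels.
5. Subtract local background, and divide spectrin by tubulin in each lane.
6. For each batch, calculate the ratio of the normalized mutant signal to the normalized wild-type signal.
7. Plot all four ratios, and calculate a mean and confidence interval on their logarithms. Count the independent batches as your replicates, since rerunning a sample only measures blotting variation.

If the decrease holds across batches, report that the mutant has less total β-spectrin, and state how the samples were prepared. You would then have good grounds to ask whether it makes less of the protein or degrades it faster.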